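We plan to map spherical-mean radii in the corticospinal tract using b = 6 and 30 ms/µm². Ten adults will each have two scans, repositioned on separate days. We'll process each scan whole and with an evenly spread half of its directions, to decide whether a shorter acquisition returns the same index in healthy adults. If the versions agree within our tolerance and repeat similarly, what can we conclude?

Most people would ask whether leaving volunteers in the scanner flatters repeatability, but yours return on separate days.

More interesting is that all your comparisons share one estimator, so any error built into it stays invisible. Antibody structures from a single modelling program may likewise share faults that averaging never reveals. This matters once consistency is taken as evidence of truth. A repeatable spherical-mean radius can disagree with the spherical-variance radius, contradicting a purely axonal model. Glial processes may be responsible, since in simulation they inflate both, usually the mean more, even though variance cancels somas.

However, you are asking only whether fewer directions return the same index. Glia may well contribute to it, but agreement between the versions answers that question whatever the signal's source. Conclude that the shorter acquisition reproduces your index in healthy adults, report the limits of agreement, and adopt it.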